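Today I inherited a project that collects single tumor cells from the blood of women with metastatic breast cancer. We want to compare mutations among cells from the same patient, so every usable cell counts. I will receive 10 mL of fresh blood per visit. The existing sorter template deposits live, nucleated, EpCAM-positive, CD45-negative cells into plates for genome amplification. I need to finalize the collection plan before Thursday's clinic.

I must stop using CD45 to decide which cells get a well. Some tumor cells carry it, possibly from leukocyte vesicles, and this template would send their genomes to waste.

I will pool CD3, CD14, CD16, CD19, CD20 and CD56 as a lineage stain, omitting anything the tumor expresses, and read CD45 separately. From live, nucleated singlets, including small ones, I will sort three EpCAM-positive groups: lineage-negative without CD45, lineage-negative with CD45, and lineage-positive. The last needs its own wells because breast tumor cells can also carry CD3 or CD14.

Equal volumes of healthy blood will show each group's background and, with fluorescence-minus-one controls, set my EpCAM threshold. I will image wells for doublets, then look for copy-number alterations against the patient's flat leukocyte profiles before comparing mutations. Genomic evidence for the added groups is thin, so I cannot assume purity.

Most cells may fail sequencing quality control, so I will collect as many as possible. EpCAM-negative cells and clusters will still be missed.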